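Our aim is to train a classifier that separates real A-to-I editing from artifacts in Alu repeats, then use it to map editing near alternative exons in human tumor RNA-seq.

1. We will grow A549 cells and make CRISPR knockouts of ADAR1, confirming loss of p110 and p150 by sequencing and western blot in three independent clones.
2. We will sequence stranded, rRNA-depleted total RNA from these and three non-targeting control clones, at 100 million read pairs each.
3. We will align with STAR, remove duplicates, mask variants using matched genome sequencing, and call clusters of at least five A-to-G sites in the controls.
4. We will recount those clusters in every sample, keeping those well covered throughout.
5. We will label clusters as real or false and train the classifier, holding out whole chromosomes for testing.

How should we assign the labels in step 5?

The tempting rule is to call a cluster real if it disappears in the knockouts and false if it persists. The first half looks sound to me. Requiring coverage throughout excludes transcripts that simply stopped being expressed, three clones guard against clonal quirks, and matched genome sequencing removes most DNA variants. Confirming loss of both isoforms also makes leftover ADAR1 an unlikely explanation for persistence.

But the paired Alu repeats still fold into double-stranded RNA in a knockout, and ADAR2 can still edit them, although results differ between labs on how much Alu editing it sustains. It may even gain access once ADAR1 no longer competes. I expect ADAR1 to account for most Alu editing in A549, yet that does not make the remainder false. Five clustered A-to-G changes on the correct strand of an Alu are already good evidence of editing, so artifacts may be rare enough for modest ADAR2 activity to supply much of the persistent class.

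That matters especially for your application. ADAR2 acts in the nucleus on unspliced transcripts, which your total RNA libraries capture, including the introns beside alternative exons. The classifier could learn to reject some of the very editing you want to map. Holding out chromosomes would not expose this, because the test labels would share the mistake.

I considered simply leaving persistent clusters unlabelled and using other mismatch types as negatives. However, those need not resemble the artifacts that produce A-to-G calls, so the model might learn an easy but irrelevant distinction.

I would therefore knock out ADAR2, encoded by ADARB1, in your three ADAR1 knockout clones and assign labels against those double knockouts. ADAR3 has no known editing activity, so this should remove essentially all true signal. Label clusters real when they are reproducible in controls and fall to background in all double knockouts, and false when they persist at similar levels. Leave intermediate cases out of training. As one precaution, count the false clusters before fitting anything, since there may be too few to support a classifier.

I am confident that persistence without ADAR1 alone is an unsafe label, though much less sure how many clusters it would misclassify.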